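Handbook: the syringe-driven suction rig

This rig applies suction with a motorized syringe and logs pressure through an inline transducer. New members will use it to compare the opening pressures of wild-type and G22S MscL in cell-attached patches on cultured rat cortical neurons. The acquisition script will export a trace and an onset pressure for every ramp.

These patches give partial responses, whose thresholds barely distinguish the variants, and full responses, which G22S reaches with approximately 50 mmHg less suction.

1. Keep every ramp, because partial responses often come first, at least anecdotally.
2. Inspect the traces blind, because exported pressures don't identify response type. Small bursts are partial, while large, smoother currents closing crisply on release are full.
3. Summarize the types separately for each cell, because a combined mean can mask the difference.
4. Use the full thresholds to decide which channel is more sensitive.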